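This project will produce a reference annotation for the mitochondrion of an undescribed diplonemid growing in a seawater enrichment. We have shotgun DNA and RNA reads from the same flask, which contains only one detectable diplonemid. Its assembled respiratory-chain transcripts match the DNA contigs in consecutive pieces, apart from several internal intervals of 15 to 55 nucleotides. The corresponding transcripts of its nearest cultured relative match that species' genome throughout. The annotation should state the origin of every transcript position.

Each interval will first be tested as the edited end of an adjoining module. Diplonemids can carry dense A-to-I and C-to-U clusters near junctions, which stop standard aligners and mimic missing mini-modules. The relative cannot exclude this, because a gene unedited in one lineage may be heavily edited in another.

We will extract DNA following the upstream match and preceding the downstream match, in transcript orientation and somewhat longer than the interval. After converting G to A and T to C in both DNA and cDNA, we will extend both matches without gaps. With the original letters restored, differences must be genomic A to cDNA G or genomic C to cDNA T. Extensions of only a few bases will count as inconclusive.

A convincing fit will lengthen the existing module without adding one. Leftover junctional T runs will be recorded as probable appended uridines. DNA reads will be checked for variants, since the enrichment is not clonal.

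Only intervals fitting neither flank will be searched, with equal tolerance, against all contigs and raw DNA reads. Those still lacking a source will remain unassigned.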